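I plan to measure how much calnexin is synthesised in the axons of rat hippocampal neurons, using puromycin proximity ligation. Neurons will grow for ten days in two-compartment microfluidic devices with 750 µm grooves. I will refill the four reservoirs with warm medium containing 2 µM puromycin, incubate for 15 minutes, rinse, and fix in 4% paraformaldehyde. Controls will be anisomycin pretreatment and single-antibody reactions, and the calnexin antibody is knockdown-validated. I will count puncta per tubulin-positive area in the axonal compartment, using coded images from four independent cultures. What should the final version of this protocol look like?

My main concern is what a punctum would represent. Ligation only requires a calnexin epitope within a few tens of nanometres of puromycin, and the two need not be on the same molecule. Calnexin is a long-lived ER chaperone that sits beside translocons and binds newly made glycoproteins. Old calnexin next to somebody else's puromycylated chain could therefore give a perfectly good signal. Anisomycin would abolish that signal too, single-antibody reactions would be blank, and knockdown validation only shows that the antibody recognises calnexin. I cannot predict the size of this contribution in axons, but it could be most of my count.

To separate the two, I need cells that still contain calnexin protein but have largely stopped making it. A brief knockdown might provide that window, because the message should fall well before the protein does. Puncta from calnexin synthesis should then fall with the message, whereas those from neighbouring chains should persist.

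Filling all four reservoirs also labels the somata. Diffusion across 750 µm in 15 minutes should be slight, but fast transport at around 1 µm per second could deliver some labelled material, and this is easily avoided. The dose and fixation are ordinary, tubulin area accounts for axon density, and four coded cultures are a reasonable start, so I see no need to alter those.

In the final protocol, I will add puromycin only to the axonal reservoirs, keeping the somatic side about 50 µl fuller. I will also include sister devices given calnexin or non-targeting siRNA about 24 hours earlier, checking that axonal message has fallen while axonal calnexin staining is preserved. Everything else stays as planned. I will report only the siRNA-sensitive signal as evidence of axonal calnexin synthesis, and if the puncta persist, I will describe them as new protein near calnexin.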